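Oxygen-free purification is intended to deliver sensitive enzymes undamaged. For the bacterial complex formate hydrogenlyase, an atmosphere containing hydrogen does protect hydrogenase activity, but the loosely bound FdhF subunit is almost entirely lost. Hydrogen may loosen its attachment. An activity assay alone would pass the incomplete preparation.

Protease treatment of whole bacteria is intended to remove only surface proteins. When an engineered protein makes cells leaky, internal proteins go too, although the customary anchored control can persist, perhaps because it is sheltered. The mechanisms differ, but each quality check is too hardy to register what the procedure has done.

**Worked case**

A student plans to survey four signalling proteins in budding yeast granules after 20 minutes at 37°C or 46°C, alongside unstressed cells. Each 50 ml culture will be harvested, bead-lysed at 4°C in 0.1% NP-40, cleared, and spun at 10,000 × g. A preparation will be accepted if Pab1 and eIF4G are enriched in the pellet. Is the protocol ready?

The acceptance rule lets two components certify all the others, although the weakest attachments fail first in any separation. Pab1 and eIF4G stand where the hydrogenase activity and anchored control stood, and any of the four targets might behave like FdhF. Whereas loss exaggerates surface display in the bacteria, here it would understate recruitment at 37°C.

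The protocol needs a second arm. Mild-heat foci can give up a protein during native fractionation while both markers pellet, so a probable difference in stability reads as recruitment specific to severe heat. Split all three cultures when stress ends. Harvest 25 ml immediately, and bring the other 25 ml to 1% formaldehyde with about 0.7 ml of 37% stock. Hold it in ice water for an hour, quench with 0.1 M glycine, wash and lyse. Recovery by this route is sparsely documented, so compare with counts of foci, require enrichment over the fixed unstressed sample, and reduce fixation if Pyk1 pellets.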